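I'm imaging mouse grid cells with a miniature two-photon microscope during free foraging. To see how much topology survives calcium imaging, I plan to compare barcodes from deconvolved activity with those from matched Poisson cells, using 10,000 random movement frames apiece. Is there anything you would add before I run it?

You could end up blaming imaging for damage done by frame selection. Recorded grid cells largely lose their torus under random sampling and reveal it at high activity, whereas plain Poisson cells do the opposite.

For your central comparison, analyze both datasets twice, using 10,000 random frames and the 10,000 most active. Include a control simulation whose rates share one oscillating multiplier averaging one. Process everything alike and report both rankings.

This reversal is unverified for imaging, which blurs fast rhythms, so check whether your data and the control shift together.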